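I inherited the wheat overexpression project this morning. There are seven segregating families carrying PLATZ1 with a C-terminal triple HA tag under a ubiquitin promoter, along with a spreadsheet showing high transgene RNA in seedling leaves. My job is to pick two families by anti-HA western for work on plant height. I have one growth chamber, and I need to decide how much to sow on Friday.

How much I sow depends on what I harvest. Clipping leaves would spare the plants, but PLATZ1 can be undetectable in expanded leaves even with abundant RNA, apparently because the proteasome removes it. The spreadsheet cannot tell me where protein will be. I need the tissues where the native gene is most active.

That means peeling off the leaves at about the four-leaf stage, Waddington 3, and taking the apex together with the unelongated nodes below it. If I miss that window, I can take stems, nodes included, as elongation starts. Either way I lose the shoot, so I will sow generously, genotype, and reserve positive siblings for seed.

My first gel will be a pilot comparing apices and leaves from transgenic and nontransgenic plants. I am looking for 32 kDa. Transiently transfected protoplasts will be my positive control, although a bright band there must not tempt me back to leaves. Their plasmid load probably overwhelms degradation. The tissue pattern is only qualitatively supported, and I do not know whether very young leaves would work, so this gel is worth the time.

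If I get blanks from RNA-positive plants, adding more inhibitor to the buffer will not restore protein that was gone before I cut. I will prepare leaf protoplasts from that stable family, split them between 50 µM MG132 and DMSO alone, and extract at zero, two and four hours. A band developing only under MG132 would suggest that the protein is made and then degraded.

Once a tissue works, I will run all seven families in it, matched for stage. None gets dropped on leaf evidence alone.

That leaves activity. This tag may weaken PLATZ1, and I cannot assume that band strength predicts height. I will arrange a cross to the mutant to test rescue, or obtain an untagged construct for comparison.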